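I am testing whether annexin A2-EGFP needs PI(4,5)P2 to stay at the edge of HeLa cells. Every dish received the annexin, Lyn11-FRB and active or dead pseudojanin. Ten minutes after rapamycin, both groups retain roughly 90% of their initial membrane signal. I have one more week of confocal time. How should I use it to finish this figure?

Image the annexin with and without Lyn11-FRB, before any rapamycin, at matched expression, total DNA and timing. Compare unnormalized values of 100 × M/(M + C), using mean membrane and cytosolic intensities. The anchor can itself displace a protein, leaving little to release, though how commonly is unknown. Your dead-enzyme dishes share the anchor, and percentages of initial signal erase its effect.

Then omit the anchor and co-express constitutively active 5-phosphatase IV for roughly 14 hours. Lower localization than with inactive enzyme or annexin alone supports PI(4,5)P2 dependence despite your flat traces.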